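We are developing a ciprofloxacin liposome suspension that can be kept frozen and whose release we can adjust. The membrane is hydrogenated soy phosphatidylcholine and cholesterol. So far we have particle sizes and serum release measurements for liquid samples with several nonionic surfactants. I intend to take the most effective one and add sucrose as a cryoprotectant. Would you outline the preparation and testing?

Your liquid ranking will not tell you what survives freezing. Polysorbate 80, sorbitan monolaurate, sorbitan monooleate, and poloxamers L44 and L62 can agglomerate the lipid despite sucrose. Start with polysorbate 20 or Brij 30. Even these mainly add a burst, because freezing crystallizes the retained drug, which then releases at around half the unfrozen rate.

1. Decide on the profile. For faster release throughout, stay unfrozen and use 0.2–0.4% polysorbate 20 under hypotonic conditions. For a burst and a slow tail, continue.
2. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, about 4:1 sucrose to lipid by weight. Halving that ratio invites clouding.
3. Pilot 0.05%, 0.1%, and 0.2% polysorbate 20, expecting bursts from about a tenth to a third. Brij 30 at 0.05–0.3% frees up to about a fifth but enlarges vesicles. Include unfrozen and surfactant-free frozen controls.
4. Mix, equilibrate for thirty minutes, and freeze 1 mL aliquots in liquid nitrogen. Using −50°C can make leakage greater and less consistent.
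5. Thaw at room temperature and vortex. Inspect immediately and after thirty minutes, rejecting deposits or growing turbidity. Size growth alone may reflect crystals stretching vesicles, which cryo-electron microscopy can confirm.
6. Measure release promptly in 50% serum at 37°C, since leaked drug can crystallize within a day at pH 6.
7. Calculate 100 × (R30 − R0)/(100 − R0) from percent free drug at zero and thirty minutes to separate rate from burst.
8. Compare each curve with B + (1 − B/100) × F(t), where B is percent burst and F(t) is percent release from the surfactant-free frozen control. Agreement suggests only the burst changed.
9. Choose the concentration from free drug after thawing, since most leakage happens during freeze-thaw.

The evidence covers one formulation in vitro, and why some surfactants fail is unknown, so test-freeze any substitute.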